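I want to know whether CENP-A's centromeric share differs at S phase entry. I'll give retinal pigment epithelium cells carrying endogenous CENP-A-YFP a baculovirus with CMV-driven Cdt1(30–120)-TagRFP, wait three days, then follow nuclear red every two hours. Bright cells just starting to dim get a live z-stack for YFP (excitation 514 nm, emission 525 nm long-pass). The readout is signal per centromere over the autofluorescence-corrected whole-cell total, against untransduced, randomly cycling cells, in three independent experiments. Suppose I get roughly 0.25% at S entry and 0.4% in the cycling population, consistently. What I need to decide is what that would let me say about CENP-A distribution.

Let's follow one cell. It takes up baculovirus, which cannot replicate in it, and has three days to recover. Could lingering stress move its CENP-A? We would need to lose over a third of the centromeric share, yet centromeric CENP-A is very stable, and a cell starting to destroy Cdt1 is still cycling. That seems unlikely.

Through G1, our cell loads CENP-A and fills its nucleus with CMV-driven TagRFP. At S entry it starts degrading the reporter. With checks every two hours we catch it in early S, close enough, but we deliberately choose it while it is still bright red.

Now we illuminate it at 514 nm. TagRFP absorbs appreciably there, and its emission, peaking near 584 nm, goes straight through our 525 nm long-pass filter. Local background subtraction can remove that diffuse glow from each centromere, but the whole-cell total keeps it. Autofluorescence correction won't remove it, and our untransduced controls have none.

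How much would we need? Going from 0.4% to 0.25% takes extra signal equal to 60% of the true YFP total. An overexpressed reporter can easily supply that against scarce endogenous CENP-A, and would do so in every experiment.

So we couldn't claim that CENP-A redistributes at S entry. The likeliest explanation is TagRFP inflating the denominator, and the true share may well be unchanged. We should repeat with a band-pass near 525–550 nm, measure residual bleed-through in reporter-only cells lacking YFP, and compare against equally transduced cycling cells.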